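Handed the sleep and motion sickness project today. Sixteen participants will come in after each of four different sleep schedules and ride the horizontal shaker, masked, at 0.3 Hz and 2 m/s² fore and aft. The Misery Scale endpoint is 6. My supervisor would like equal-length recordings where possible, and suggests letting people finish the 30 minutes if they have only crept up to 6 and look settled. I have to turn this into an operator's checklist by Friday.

The exception has to go. Looking settled tells me little, because a slow creep can end in a sudden rush. Even a strict stop at 6 leaves no reliable breathing space: the higher scores are just ranks, and someone can run through them in half a minute.

What would the strict version cost? With four rides apiece, I reckon on about one person in four retching or vomiting, so 16 × 0.25 = 4. That fraction is poorly pinned down, and eight wouldn't be out of the question.

My supervisor therefore has two choices. We can keep 6, tell recruits plainly that some will probably vomit, and have bowls and cleanup time ready. Or we can cut the motion as soon as a score reaches or passes 5. I prefer that, although its protection hasn't been demonstrated. Final score divided by ride time will let me compare steadily rising records of unequal length.

The checklist will require instant reporting of changes, no extensions, and continued notes after shutdown. I'll rehearse it with pilot riders and drop to 4 if anyone retches.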